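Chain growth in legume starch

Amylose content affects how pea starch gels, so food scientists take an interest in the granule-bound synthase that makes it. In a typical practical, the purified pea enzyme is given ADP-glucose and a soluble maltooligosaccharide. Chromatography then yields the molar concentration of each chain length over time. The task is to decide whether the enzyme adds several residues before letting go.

A product profile reflects both chain retention and how quickly each length reacts. Both can change abruptly. Barley's enzyme appears distributive below about eight residues and processive from there, with activity roughly tripling, so a seven-residue acceptor misrepresents its own products.

Pea may differ, so measure subsaturating rates, k, across lengths. Follow maltotriose alongside an acceptor beyond any jump, provisionally eight residues or longer. Predict distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), and compare both profiles at equal glucose incorporation. Surplus long chains early in the reaction support processivity at those lengths.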